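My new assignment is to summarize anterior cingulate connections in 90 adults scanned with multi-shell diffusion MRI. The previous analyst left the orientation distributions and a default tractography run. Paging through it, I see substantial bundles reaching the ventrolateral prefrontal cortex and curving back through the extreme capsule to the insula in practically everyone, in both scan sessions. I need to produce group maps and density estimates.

My one concern would be losing the lateral fibers among the dominant anterior–posterior bundles of the frontal white matter. When that happens, insular and ventrolateral streamlines are scarce, and scaling each direction by the inverse of its across-subject standard deviation can bring them back. But I already see both routes, on the expected course, across people and sessions. They are getting through the crossing, so I have no reason to alter the distributions. I'll keep the existing run, finish routine quality checks, calculate the densities and average the maps in template space.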